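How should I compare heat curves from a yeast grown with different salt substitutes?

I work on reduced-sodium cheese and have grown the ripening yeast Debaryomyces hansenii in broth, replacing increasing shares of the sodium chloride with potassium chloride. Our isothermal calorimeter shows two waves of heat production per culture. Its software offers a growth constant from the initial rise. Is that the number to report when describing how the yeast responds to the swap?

That number alone could make a real effect look like none. It says nothing about your second wave, and it can hold steady when maximal rate goes up while nutrient affinity goes down.

Integrate the signal and graph heat flow (P) versus total heat so far (H). Take each wave as its own segment, keeping the running total and skipping the changeover and tail. Then fit

P = r0·H·(H0 − H)/(H0 − H + Hf).

You get a nutrient-saturated rate (r0), an extrapolated endpoint (H0) and a half-saturation constant (Hf). Using the all-sodium broth as control, work out x = Hf,control/(Hf,control + Hf,swap) and y = x·r0,swap/r0,control. Make one y-versus-x chart per wave. Points staying near (0.5, 0.5) show little effect. Points directly below have lost maximal rate, those heading for the origin have lost apparent affinity, and those drifting sideways have compensating changes.

Don't assume the model suits your yeast, since it has had little testing. Inspect the residuals, shift the fitting window, and trust the separate parameters only for waves peaking well past half of H0.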